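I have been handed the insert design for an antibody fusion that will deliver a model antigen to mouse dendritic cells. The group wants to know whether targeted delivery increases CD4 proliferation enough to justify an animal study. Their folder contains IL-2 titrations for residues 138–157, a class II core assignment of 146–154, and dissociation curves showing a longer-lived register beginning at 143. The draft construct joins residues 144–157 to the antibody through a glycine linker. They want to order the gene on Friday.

If this insert is weak, we could abandon a delivery method that works, so I need to settle its boundary first. With P1 at 146, I should start at 146 − 4 = 142. The draft retains the usual P-2 and P-1 contacts, but the next two native residues can matter severalfold.

Could the linker stand in for them? Glycines restore length without the side chains, so I expect only partial rescue. Nor can I count on the antibody, since a truncation penalty can persist inside a carrier.

Starting at 142 keeps the other register's anchor. I accept that, because a long lifetime does not prove competition, and we do not need a single register. I will leave the core alone too.

This default rests on little beyond one epitope and allele. I will titrate the parent against starts at 142, 143 and 144, plus 142–157 with its first two residues changed to glycine, all with matching C-termini and end chemistry. I will fit response = baseline + (maximum − baseline) × dose / (EC50 + dose).

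Friday's order will encode 142–157 in both targeted and control fusions. I will go shorter only if EC50 and maximum survive repeated comparisons.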